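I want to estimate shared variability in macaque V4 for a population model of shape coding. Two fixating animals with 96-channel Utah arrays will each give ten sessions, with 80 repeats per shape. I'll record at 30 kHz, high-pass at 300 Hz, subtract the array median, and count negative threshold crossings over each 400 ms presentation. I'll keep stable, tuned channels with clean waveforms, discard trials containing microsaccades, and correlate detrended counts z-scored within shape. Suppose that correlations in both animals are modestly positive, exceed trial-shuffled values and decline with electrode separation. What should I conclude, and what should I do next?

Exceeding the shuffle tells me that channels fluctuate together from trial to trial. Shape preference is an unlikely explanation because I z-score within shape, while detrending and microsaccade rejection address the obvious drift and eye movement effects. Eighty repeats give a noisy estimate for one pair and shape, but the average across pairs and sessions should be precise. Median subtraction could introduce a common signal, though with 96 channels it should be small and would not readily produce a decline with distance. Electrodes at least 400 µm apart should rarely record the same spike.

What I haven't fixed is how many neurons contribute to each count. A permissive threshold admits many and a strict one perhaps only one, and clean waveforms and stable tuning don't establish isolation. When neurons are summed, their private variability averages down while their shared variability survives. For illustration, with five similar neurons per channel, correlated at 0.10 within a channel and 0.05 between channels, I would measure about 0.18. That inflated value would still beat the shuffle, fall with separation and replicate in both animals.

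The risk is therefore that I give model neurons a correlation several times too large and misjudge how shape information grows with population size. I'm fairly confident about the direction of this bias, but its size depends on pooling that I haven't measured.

That calculation also assumes that every crossing reflects firing alone. Could independent neurons give me the same result? They could if nearby electrodes shared background voltage, because an array-wide median leaves local fluctuations behind. These could carry noise or small spikes over threshold simultaneously, producing positive correlations that fade with distance. Sorting wouldn't necessarily cure this, since it starts from the same detected events. Timing offers a test, as electrical coincidences should be much tighter than most shared firing.

For now I'll treat the correlations as possibly inflated. I'll measure how often crossings coincide within half a millisecond, relative to what the rates predict. Then I'll estimate channel covariance from spike-free parts of the 30 kHz recordings, spatially whiten the voltages and detect again. If excess coincidences disappear and correlations fall at matched firing rates, shared background probably contributed. Once coincidences are near chance, I'll sort the cleaned data to address pooling and use the well-isolated units for the model.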